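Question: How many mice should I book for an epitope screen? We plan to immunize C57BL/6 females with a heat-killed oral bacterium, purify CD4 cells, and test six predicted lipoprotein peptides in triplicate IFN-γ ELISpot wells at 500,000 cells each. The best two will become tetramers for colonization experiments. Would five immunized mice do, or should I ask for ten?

Best answer: Before counting cages, notice that you stimulate broadly and measure narrowly. When many targets share one response, each probably receives too little to stand out reliably. Your six peptides compete with everything else in the bacterium, so a useful one might give just a handful of spots. Doubling the mice won't make its cells any more frequent. You could reject all six, including one whose tetramer would detect T cells after colonization. The evidence comes from one species, and strongly dominant epitopes may still show up, but I wouldn't trust the negatives.

Book for the opposite design, in which peptide immunization multiplies the relevant cells and killed bacteria in the wells reveal natural processing. You need seven groups, one per peptide and one for adjuvant alone, with group size set from pilot variability. Inject 100 µg peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and harvest on day 12. Recall for about 46 hours with peptide at 25 µg/mL and, separately, whole killed bacteria titrated around 10⁸. Subtract no-antigen counts, and advance only peptides that beat the adjuvant group on both recalls.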